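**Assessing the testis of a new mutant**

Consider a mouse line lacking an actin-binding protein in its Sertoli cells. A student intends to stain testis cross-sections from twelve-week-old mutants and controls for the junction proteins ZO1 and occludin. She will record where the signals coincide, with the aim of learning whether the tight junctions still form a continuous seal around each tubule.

The natural first move is to accept basal overlap as an intact barrier. However, adult claudin-11-null mice retain this overlap despite leaky tubules whose ZO1 is fragmented in whole mounts. Should the new line share that mismatch, these stains would pass a defective barrier.

In a few mutants and controls, section one testis and whole-mount tubules from the other. Score ZO1 outlines blind in confocal projections, and report continuity when both views look normal. Reserve "sealed" for testes in which a biotin tracer, injected between the tubules, halts at the junctions.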